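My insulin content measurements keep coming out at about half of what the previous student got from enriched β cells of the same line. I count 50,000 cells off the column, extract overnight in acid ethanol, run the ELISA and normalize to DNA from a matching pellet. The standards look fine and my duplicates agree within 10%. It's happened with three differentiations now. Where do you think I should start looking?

I'd first check that you and the previous student are measuring the same thing in the same way. A steady twofold gap suggests a systematic difference, and good standards and duplicates won't reveal one. Recalculate both datasets as insulin per cell and DNA per cell, expecting roughly 6 to 7 pg DNA for a diploid human cell. High DNA points to normalization, while normal DNA with low insulin points to the insulin measurement or the cells.

1. The protocols or calculations may differ. Check whether the student sampled straight off the column or after reaggregation, since dissociation can cost insulin and recovery can raise content. Compare dilution factors, including neutralization, along with units and ELISA kits, which differ in calibration and proinsulin cross-reactivity.

2. The DNA may not represent the extracted cells. Pellets of 50,000 are easily partly lost, and dead cells add DNA with little insulin. Check viability and handle both tubes identically. Use the student's DNA assay and standard, ideally a double-stranded DNA dye, since absorbance also counts RNA.

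3. Extraction or recovery may be incomplete. Remove residual buffer, add about 100 µL of fresh acid ethanol (typically 1.5% HCl in 70% ethanol), and sonicate or vortex hard before leaving it overnight in the cold. Use low-binding tubes and a diluent containing BSA. If corrected values rise with dilution, the extract is interfering and needs neutralizing or diluting further.

4. Your cells may really contain less insulin. Compare C-peptide positive percentage and intensity, days in the final stage, and medium glucose. Purity alone would have to fall a long way, but younger cells could easily hold half as much, so match the harvest age and feeding schedule.

Next prep, extract some cells immediately and some after two or three days of reaggregation. Re-extract the residues, and run everything at three dilutions with an insulin spike, expecting 80 to 120% recovery. Include one of the student's frozen extracts if any survive, since reproducing its old value largely clears your ELISA. If all that checks out, differentiate an earlier-passage vial.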